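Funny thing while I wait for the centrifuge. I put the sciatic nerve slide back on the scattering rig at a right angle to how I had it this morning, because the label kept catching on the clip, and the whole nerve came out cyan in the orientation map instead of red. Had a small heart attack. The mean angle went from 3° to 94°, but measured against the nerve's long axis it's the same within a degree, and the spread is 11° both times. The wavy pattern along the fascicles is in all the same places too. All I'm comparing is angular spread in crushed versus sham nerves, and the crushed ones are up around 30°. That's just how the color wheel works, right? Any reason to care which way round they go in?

Yes, that's just the color wheel. The map shows angles relative to the rig, and because the colors cycle once over 180°, a quarter turn takes red to its opposite, cyan. You've accidentally run a good rotation control: the mean moved by 91°, while the spread and waviness stayed with the tissue.

Either way round is fine for comparing 11° with about 30°, so load them whichever way clears the clip. For figures, express the angles relative to each nerve's long axis so that the colors match across panels, and keep today's pair of scans as a handy supplementary check.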